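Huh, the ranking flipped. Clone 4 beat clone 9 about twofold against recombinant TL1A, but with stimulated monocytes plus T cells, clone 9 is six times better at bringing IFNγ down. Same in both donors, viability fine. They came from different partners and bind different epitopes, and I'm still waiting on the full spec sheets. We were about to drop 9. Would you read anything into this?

Yes, and I'd keep clone 9. A twelvefold swing in both donors is probably real, and the coculture is closer to the biology you want to block. But 9 may owe its advantage to its format, so I wouldn't drop 4 yet either.

I'd consider these explanations, in order:

- The Fc regions may differ, especially coming from different partners. Cytokine made continuously beside T cells is probably harder to block than premixed protein. A wild-type human IgG1 can offset that by binding monocyte CD64 and catching cytokine at its source, while a silenced Fc can't. That may not hold for TL1A, but suspect it if 9 stayed near its recombinant IC50 while 4's rose sharply. Fc engagement can also induce TL1A, which could penalize 4. If you stimulate with immune complexes, an active Fc could even compete with your stimulus.
- The epitopes may favor different forms of TL1A. Monocytes make both membrane and soluble forms, and 9 may block native or membrane TL1A better. That would be a good reason to choose it.
- Clone 9 may bind faster. Preincubation with recombinant protein hides a slow on-rate, which matters when the T cell sits beside the source.

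Ask both partners today for just the species, isotype, Fc mutations and endotoxin level, since contamination of 4 could also prop up IFNγ. Then repeat the coculture with each intact antibody beside its F(ab')2, using about eight fourfold dilutions from 100 nM and matched isotype controls. Start higher if needed to reach about 100 times clone 4's coculture IC50. Fc block that covers CD64 is a quicker first look, but it will interfere with immune complex stimulation.

If 9 loses its lead without the Fc, compare both on your intended backbone before choosing, with and without human serum, since competing IgG could shrink an Fc advantage. If it keeps the lead, test both on cell-free monocyte supernatant with preincubation. A win for 9 there suggests better recognition of native soluble TL1A, while a win only in coculture points to membrane TL1A or kinetics. Staining TL1A-expressing cells and measuring on-rates by SPR or BLI will help separate those.

I'd advance whichever wins the coculture on a matched Fc, across another two or three donors.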